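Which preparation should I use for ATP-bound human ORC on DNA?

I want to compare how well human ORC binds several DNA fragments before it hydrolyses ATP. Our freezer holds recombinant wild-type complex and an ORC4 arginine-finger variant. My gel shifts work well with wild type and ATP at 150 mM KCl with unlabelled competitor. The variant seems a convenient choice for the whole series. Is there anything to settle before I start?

Start with the wild-type complex and ATPγS, and confirm that it shifts your probes about as well as it does with ATP.

Removing the arginine finger can damage DNA binding as well as catalysis. The budding yeast version, Orc4-R267A, gives normal footprints in mild buffer but misses the approximately sevenfold ATP stimulation in stringent gel shifts. Evidence for the human mutation points the same way, although you should not assume the same magnitude. You could end up ranking your fragments by residual, unstimulated binding.

To check, run both preparations below saturation with ATP, ATPγS and no nucleotide, treating the last mixture with apyrase before ORC goes in. Calculate shifted/(shifted + free) from the single-ORC band, then divide each protein's ATP value by its nucleotide-free value. If wild type responds to both nucleotides while the variant's ratio stays near one, leave the variant out of your series.

ATPγS is hydrolysed slowly, so check turnover in long incubations. Matching band intensities also do not show that the complexes have matching lifetimes.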